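Three adjacent markers showing only one parent's version look like proof that a hybrid yeast has lost the other version. Yet such short runs can be false even with deep sequencing, probably because occasional genotyping errors have tens of thousands of markers on which to occur.

Wildlife surveyors meet a similar problem when every call or dropping counts as presence. Old droppings pass for fresh, and distant calls seem near, so empty plots become occupied on paper. In both cases, many chances for a small mistake add up to a large overcount.

**Exercise**

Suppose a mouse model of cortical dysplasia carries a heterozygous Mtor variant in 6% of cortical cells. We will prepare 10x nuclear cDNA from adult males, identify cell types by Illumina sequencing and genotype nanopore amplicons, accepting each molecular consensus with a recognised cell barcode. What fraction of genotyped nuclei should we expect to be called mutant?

**Solution**

A rare label is being awarded on one kind of evidence, which lets errors among ordinary cases accumulate. Noncarrier nuclei correspond to unchanged markers and empty plots. Spurious molecules, perhaps from PCR chimeras or misread tags, correspond to the misleading signs.

Accurate calling should give roughly 3–6%, since sparse sampling misses some mutant alleles. In human lesions this method can overshoot severalfold, although not at every target. In mice, suspect an excess that could implicate unaffected lineages.

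To check, build a strict set whose barcode and unique molecular identifier pairs also occur in the Illumina reads for Mtor, and compare both sets with that range. Identify carrier cell types from strict calls, and use permissive calls only to compare expression within them. Microglial involvement is disputed in patients, so test DNA before discarding mutant microglia that pass strict calling.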